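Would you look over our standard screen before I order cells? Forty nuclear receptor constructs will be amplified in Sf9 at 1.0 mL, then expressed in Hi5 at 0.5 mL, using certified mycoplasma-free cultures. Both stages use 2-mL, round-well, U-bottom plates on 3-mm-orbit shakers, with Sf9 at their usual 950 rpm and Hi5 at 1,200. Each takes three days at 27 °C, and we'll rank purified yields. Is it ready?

With incoming cells, the first question is normally mycoplasma, but your certification covers that.

I'm more interested in your assigning speeds by the identity of the cells, when their physical state changes partway through. Whether something remains suspended depends on its size at that moment. If it expands, it sinks faster, and previously sufficient shaking may leave it lying on the floor of the vessel.

You've allowed for the large Hi5, but your Sf9 will become large too. Swelling by a quarter after infection raises their sinking speed by nearly 60%, and at 950 rpm they settle and amplify virus inconsistently. Your well-mixed Hi5 would then receive unequal doses. The final ranking would partly reflect the quality of each stock, and you might drop a useful receptor construct without seeing anything wrong in the expression plate.

Put the Sf9 shaker at 1,200 rpm as well. In this format, that is the speed found to work for both 1.0-mL amplification and 0.5-mL expression, however well uninfected Sf9 grow below it. On the first run, inspect the swollen Sf9 for sediment directly after stopping, and compare several titers with a flask amplification. If your viruses carry a fluorescent marker, use it to find weak wells, and give those stocks a second amplification, also at 1,200 rpm, before infecting the Hi5.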